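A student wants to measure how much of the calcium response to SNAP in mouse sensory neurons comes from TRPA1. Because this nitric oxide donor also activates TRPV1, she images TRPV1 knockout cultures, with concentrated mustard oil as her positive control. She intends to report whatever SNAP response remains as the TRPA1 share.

1. Why might she underestimate that share?

TRPV1 deletion can almost eliminate TRPA1's response to SNAP, even when mustard oil still works.

2. What should she add?

She should block TRPV1 acutely in wildtype cells and sensitize knockouts with forskolin plus m-3M3FBS. Responses that survive blockade and return with sensitization suggest that TRPV1 supports its partner.

3. Does every agonist behave this way?

No. Many lidocaine and hemin responses persist. With sparse evidence and mixed findings across labs, she should check response size and frequency in her own pilot.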